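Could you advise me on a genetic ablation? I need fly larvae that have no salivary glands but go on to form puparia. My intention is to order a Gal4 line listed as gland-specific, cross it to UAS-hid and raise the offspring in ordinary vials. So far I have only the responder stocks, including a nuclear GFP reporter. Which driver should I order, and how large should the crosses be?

Order a GawB-derived hsp70-Gal4, checking the construct because other heat-shock drivers may differ. A third-chromosome insertion is known to work. You will use it without heat shock, relying on its constitutive activity in the larval glands.

The catalogue choices AB1, C147, T155 and 34B leave no larvae alive when driving hid. Expression in essential organs is the likely explanation, though unproven, and bigger crosses are unlikely to help.

1. Cross the new line to UAS-nuclear-GFP, and verify that only the glands glow in all three instars.
2. Cross it to flies carrying both UAS-hid and the reporter.
3. Hold the offspring at 25°C from egg laying onward. Never let them reach 30°C, which risks inducing hid everywhere.
4. Provide freshly mixed, moist yeast paste, about half dry yeast and half water, because glandless animals can pupariate on soft food.
5. Check that glands are missing with hid and conspicuous without it.

For scale, measure the fraction of hatchlings that pupariate in a pilot. For N puparia, collect at least N/p hatchlings, where p is that fraction's lower confidence limit.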